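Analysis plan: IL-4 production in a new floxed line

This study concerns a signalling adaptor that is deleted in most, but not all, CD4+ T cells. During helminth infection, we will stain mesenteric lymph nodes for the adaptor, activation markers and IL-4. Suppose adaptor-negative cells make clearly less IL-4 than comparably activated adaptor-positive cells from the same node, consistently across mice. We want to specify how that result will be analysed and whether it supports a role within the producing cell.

The within-node comparison suits this result. Cells that escape deletion can mislead when they resemble deleted cells and that resemblance is used to deny an intrinsic role. This occurs with Bcl11b and dLck-iCre during Heligmosomoides polygyrus bakeri infection, where both mesenteric node populations respond poorly although mutant cells are intrinsically impaired. A tie of that sort needs separate infected controls and a comparison such as a mixed marrow chimera.

Here the populations clearly differ. They occupy one node and are comparably activated, so an impairment common to both cannot account for the gap between them.

We will gate live CD4+ T cells, apply the same activation gate throughout, and separate cells by adaptor staining. For each mouse, we will subtract the IL-4+ percentage of deleted cells from that of protein-positive cells. We will summarise these paired differences with their mean and confidence interval, taking the mouse as the unit of replication.

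A consistent deficit in the deleted population will be reported as support for a cell-intrinsic role of the adaptor in IL-4 production.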